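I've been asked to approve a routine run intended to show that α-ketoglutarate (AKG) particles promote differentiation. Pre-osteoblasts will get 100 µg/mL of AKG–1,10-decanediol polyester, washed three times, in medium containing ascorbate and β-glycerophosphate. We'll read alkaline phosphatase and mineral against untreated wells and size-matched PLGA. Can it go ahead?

This carrier is itself consumed, so the cells get everything it's made of. An ingredient included just to hold things together can then determine the outcome. Here that's decanediol, and PLGA won't control for it, since it contains none and these cells barely ingest it.

Dividing 100 by the repeat mass, 284, gives at most 0.35 mM diol, under the roughly 1 mM that impairs proliferation. I can't rely on that, because engulfment may concentrate the exposure. Decanediol particles suppress differentiation, probably partly through toxicity, and we'd record a failure for AKG.

I'll send the plan back. Tolerability matters more than slow hydrolysis, and 1,8-octanediol gives particles that promote differentiation. We'll polymerize it 1:1 with AKG at 120 °C under vacuum for 36 hours, titrate the particles, add diol-only wells, and require both readouts to exceed all three controls.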